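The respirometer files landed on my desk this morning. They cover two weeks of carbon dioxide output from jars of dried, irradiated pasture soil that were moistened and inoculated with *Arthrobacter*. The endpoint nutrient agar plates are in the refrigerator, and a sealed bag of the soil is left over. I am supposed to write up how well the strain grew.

I cannot yet say whose growth this was. Even heavily irradiated soil may hold survivors that multiply after wetting, producing both carbon dioxide and colonies. I will incubate leftover soil uninoculated in replicate, matching the original conditions, and plate it throughout the full two weeks. I will keep those plates at least a week and note the detection limit. Gas alone cannot settle this, since sterile soil also releases some. I will also identify each saved colony type by strain-specific PCR. Until then, the counts are only upper bounds on recoverable *Arthrobacter*.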